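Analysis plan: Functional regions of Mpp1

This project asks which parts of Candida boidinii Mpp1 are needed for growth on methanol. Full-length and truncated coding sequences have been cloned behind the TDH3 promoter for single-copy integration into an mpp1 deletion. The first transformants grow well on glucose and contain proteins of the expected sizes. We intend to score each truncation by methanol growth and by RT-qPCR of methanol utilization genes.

No truncation will be scored until the full-length construct complements the deletion. Native MPP1 rises steeply on methanol, whereas TDH3-driven supply can decline. One full-length copy is therefore expected to give no growth, which would make functional and inactive variants look alike. Glucose growth and protein bands cannot exclude this.

1. We will construct full-length strains with one, two, and three verified TDH3-driven copies. The reference will be the deletion complemented under the MPP1 promoter, and the negative control will carry empty vector.

2. MPP1, alcohol oxidase, DAS, and FLD1 transcripts will be quantified before the methanol shift and at one, two, three, and four hours. All values will be normalized to ACT1 and expressed relative to the glucose-grown reference. Adequacy will be judged against the induced reference across the series, since preformed activator can give a short-lived advantage.

3. Concentration responses will be assessed after two to three hours in 0, 0.01, 0.1, and 1% methanol. Reference alcohol oxidase and DAS transcripts should be highest near 0.1%.

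4. Growth will be recorded over several days, with a pilot setting each strain's later sampling times.

5. Matching supernatants will be combined with an equal volume of Nash reagent, held at 30°C for 30 minutes, and read at 410 nm. Samples will be diluted as needed to fit formaldehyde standards of 0.04–0.2 mM. We will interpret a transient peak as normal, persistence as probable imbalance, and no formaldehyde in a nongrowing culture as little methanol oxidation.

6. We will accept the smallest copy number that matches reference growth and clearance, checking also for reduced target expression from excess activator. Even three copies may grow slowly and clear formaldehyde poorly. If none qualifies, or if concentration responsiveness is to be scored, all variants will be rebuilt under the native promoter. Variants will be compared at equal copy number.

These expectations rest on limited batch-culture evidence, so our own controls will determine the dosage. Lingering formaldehyde will not be taken as proof that it causes poor growth.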